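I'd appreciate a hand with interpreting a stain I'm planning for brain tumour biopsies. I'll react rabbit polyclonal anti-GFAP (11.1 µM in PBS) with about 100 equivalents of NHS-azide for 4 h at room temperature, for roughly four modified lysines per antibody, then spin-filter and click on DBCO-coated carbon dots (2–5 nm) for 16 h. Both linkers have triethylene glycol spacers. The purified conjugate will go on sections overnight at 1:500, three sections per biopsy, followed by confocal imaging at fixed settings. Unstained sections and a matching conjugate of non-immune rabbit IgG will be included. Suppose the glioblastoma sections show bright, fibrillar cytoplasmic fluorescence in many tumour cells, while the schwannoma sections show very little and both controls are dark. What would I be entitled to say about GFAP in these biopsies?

You could say that many tumour cells in these glioblastoma biopsies express GFAP, while the schwannomas you sampled have little or none detectable under the same conditions.

Fibrillar cytoplasmic staining is the pattern expected of an intermediate filament protein. The dark unstained sections exclude autofluorescence as its source. The main question with a nanoparticle label is whether the dots or linkers stick to tissue themselves, but the non-immune IgG conjugate carries the same chemistry and would then light up too. Its darkness ties the signal to the antibody's specificity.

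The labelling is also unlikely to have spoiled recognition. About four modified lysines out of roughly 80 to 90 is light substitution, and the bright glioblastoma staining shows that the conjugate still binds. Since the same reagent and imaging settings are used throughout, the weak schwannoma signal reflects much less detectable antigen.

Report the glioblastomas as GFAP-positive, consistent with astrocytic differentiation, and the schwannomas as negative or minimally stained, giving the proportion of positive tumour cells for each biopsy across its three sections.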